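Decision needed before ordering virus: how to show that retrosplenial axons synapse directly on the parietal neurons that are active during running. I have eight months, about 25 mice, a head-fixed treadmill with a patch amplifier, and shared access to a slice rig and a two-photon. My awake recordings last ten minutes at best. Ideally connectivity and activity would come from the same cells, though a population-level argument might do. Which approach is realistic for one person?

I'd put AAV-ChR2 in retrosplenial cortex, patch during running, and classify inputs by EPSP latency. Ten minutes is too short for convincing pharmacology, so calibrate on about 15 cells under anaesthesia.

Measure latencies (2 ms pulses, about 20 mW, 400 µm spot), then apply 1 mM TTX topically and confirm spike block. With strong light in vivo, direct EPSPs should persist without 4-AP while indirect ones vanish. Expect a cutoff near 5 ms, though your pathway may differ. Keep injections small and check for labelled parietal somata, since these areas are adjacent.

If latencies overlap or yield is poor, express CaMPARI2 in parietal cortex, allowing about four weeks. Deliver 405 nm light through a window only during running, turning active cells red. Slice immediately afterwards and patch red cells and green neighbours in 1 µM TTX plus 100 µM 4-AP. Violet light also activates ChR2, so it could label cells by driving the very input you're testing. Chrimson reduces that risk without eliminating it, so order it too and compare both, including animals illuminated only at rest.

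Budget ten mice and three months for piloting, twelve mice and four months for data, and keep the remainder in reserve.

If neither is convincing, use two-photon GCaMP imaging and slice connectivity separately in the same layer, accepting the population argument. Re-finding individual imaged cells in slices gives richer activity data, but I'd attempt it only with help from someone who already does it.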